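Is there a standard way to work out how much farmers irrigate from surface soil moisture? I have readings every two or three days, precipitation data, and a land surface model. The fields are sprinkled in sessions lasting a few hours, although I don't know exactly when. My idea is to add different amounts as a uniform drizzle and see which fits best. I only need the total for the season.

Even for a total, you need to represent those sessions. A simple linear reservoir suggests otherwise, because its mean moisture ignores timing. In a land surface model, though, drizzle can leave the soil persistently drier, probably through greater evaporation, and your fit will make up the difference with water nobody applied. A mere 0.01 cm³/cm³ can be worth 20% or more. You could overshoot by about half for daily morning watering, or a third for twice-weekly watering.

List the plausible schedules, asking growers if possible. For each schedule, divide the season into 16–24 day windows and draw about 100 amounts per window, avoiding a range that stretches far above likely values. Give each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where σ is your readings' error standard deviation. Normalize, average the water inputs with those weights, deduct precipitation, and resample states before continuing. Report the spread across schedules.

Not every lab finds the same effect, so generate artificial readings from a known pulsed input and see what drizzle recovers. Compare the totals, since a superb correlation can hide the overshoot.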